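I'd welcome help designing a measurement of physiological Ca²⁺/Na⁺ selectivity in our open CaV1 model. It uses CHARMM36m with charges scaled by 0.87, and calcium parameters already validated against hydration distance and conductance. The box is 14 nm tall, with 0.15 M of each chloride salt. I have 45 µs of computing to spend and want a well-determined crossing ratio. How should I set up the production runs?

Calcium sticking too tightly is what most people would query, but your validated parameters address that.

With a fixed budget and scarce events, the temptation is to buy precision by pushing harder. That works only if all outcomes accelerate together. If the push erodes whatever suppresses the rarer outcome, you obtain a precise value for the wrong conditions.

Your rare outcome is sodium passing a calcium-occupied filter. More voltage would deliver more of those events, probably by compromising the very block you want to measure, and your selectivity would come out too low.

The penalty is steep: this kind of model prefers calcium some thirtyfold at 100 mV and hardly at all at 200 mV. Aim for an effective 100 mV or less. Dividing 0.100 V by 0.87 and by 14 nm gives an input field of about 0.0082 V/nm.

Spend about 40 µs on mixture replicates, and the remainder on calcium-free runs at the same voltage to verify the block. Expect around 160 calcium crossings and only a few of sodium. Accept the wide counting interval, publish it with the voltage, and narrow it later by adding time at that same field.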